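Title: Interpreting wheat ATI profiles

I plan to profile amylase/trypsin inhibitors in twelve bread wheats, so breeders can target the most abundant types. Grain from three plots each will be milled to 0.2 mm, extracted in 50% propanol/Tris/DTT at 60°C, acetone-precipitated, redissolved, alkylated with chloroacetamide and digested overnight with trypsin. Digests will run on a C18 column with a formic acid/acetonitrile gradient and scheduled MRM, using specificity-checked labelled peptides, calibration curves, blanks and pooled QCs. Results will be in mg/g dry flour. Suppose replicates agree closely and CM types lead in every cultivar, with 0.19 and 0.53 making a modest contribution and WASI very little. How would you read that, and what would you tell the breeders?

The measurement end of this workflow is well protected. Specificity-checked labelled peptides and calibration curves deal with interference and ion suppression, while blanks and pooled QCs reveal carryover and drift. Native ATIs resist proteolysis, but reduction and alkylation should largely remove both that resistance and their ability to inhibit your trypsin.

The harder question is how much of each protein reaches the digest. Warm, reducing 50% propanol is essentially a gluten solvent. CM proteins, named for their solubility in chloroform/methanol, are likely to enter it readily. The 0.19 and 0.53 inhibitors are water-soluble albumins, and WASI is a water-soluble protein from a different structural family. These may extract less completely, or unfold and remain with the flour residue, although results on this differ between laboratories. Acetone precipitation and redissolution could add further unequal losses.

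Labelled peptides cannot correct for protein left behind, and a selective extraction can be highly reproducible. The same ranking in twelve cultivars is therefore what you would expect from either shared biology or a shared solvent bias. CM types may truly lead, and WASI is plausibly minor anyway. The modest share of 0.19 worries me most, because under-recovery could hide a major breeding target.

I would read the values as ATI recovered by this solvent per gram of flour, and tell the breeders not to prioritise CM types on that basis yet. First, take three or four contrasting cultivars and re-extract the residues with aqueous salt buffer followed by urea/DTT. Digest these fractions and an aliquot of the original extract after buffer exchange, without acetone precipitation, and sum the amounts for each ATI. If the ranking holds, recommend CM types as the most abundant; if it shifts, rerun the panel with the fuller extraction. I think unequal recovery is likely, but am much less sure that it would reverse the order.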